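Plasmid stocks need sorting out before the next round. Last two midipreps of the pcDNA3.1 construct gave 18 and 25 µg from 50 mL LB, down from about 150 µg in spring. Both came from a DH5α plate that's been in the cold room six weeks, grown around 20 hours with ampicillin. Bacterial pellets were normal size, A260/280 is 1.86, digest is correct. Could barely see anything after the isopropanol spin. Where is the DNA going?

My best bet is that you're losing it at the isopropanol step or never had much to begin with, and the old plate makes the second likelier. Ampicillin is destroyed early in a 20 hour culture, so cells with little or no plasmid can take over. You get a normal bacterial pellet and clean, correct DNA, just very little of it.

Retransform and pick a fresh colony into an eight hour starter. Dilute 1:500 into 50 mL LB with 100 µg/mL carbenicillin (or fresh ampicillin) and harvest at 14 to 16 hours. Make a glycerol stock from the starter.

Miniprep 2 mL before running the midi. Around 5 to 10 µg means the culture is fine, so a poor midi would then point to the prep.

Isopropanol pellets are glassy and slip off easily, so mark the tube, mix in 0.7 volumes, spin at 15,000 g for 30 minutes at 4°C and pipette off the liquid. Keep the supernatant, plus samples of cleared lysate, flow-through and eluate for a gel. Plenty of plasmid in the eluate implicates precipitation, while plasmid in the flow-through calls for fresh buffers and columns.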